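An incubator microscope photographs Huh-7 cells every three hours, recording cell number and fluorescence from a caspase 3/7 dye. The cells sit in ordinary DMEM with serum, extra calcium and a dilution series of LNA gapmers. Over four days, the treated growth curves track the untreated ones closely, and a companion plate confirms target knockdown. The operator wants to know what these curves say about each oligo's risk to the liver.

Start with what must happen for the camera to record a death. The oligo must enter, it must cause injury, and the cell must be unable to compensate. Calcium promotes entry, and knockdown confirms it. Neither addresses compensation.

A cell's ATP supply is approximately glycolytic ATP plus mitochondrial ATP. Gapmer toxicity appears to involve damage to the second source. In hepatoma cells given glucose, the first is large, so injured cells can keep growing. A harmful oligo and a harmless one can therefore produce similar curves, however often you photograph them.

To separate the curves, shrink the glycolytic contribution. Galactose feeds glycolysis slowly and forces reliance on oxidative phosphorylation. It must replace glucose, since even low-glucose DMEM contains about 5.5 mM. The procedure follows from this.

1. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. Make a glucose counterpart.
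2. Titrate candidates, plus known hepatotoxic and tolerated oligos, to about 2–3 µM in both.
3. Injury takes time, so image for two to five days. Expect toxicity near 48 hours and falling counts by 72, and analyze the times that best distinguish the controls.
4. Sugar itself alters growth, so calculate (treated − background)/(oligo-free − background), matching sugar, calcium and time.
5. Require healthy untreated galactose wells and distinct control curves, then derive cutoffs from those controls.
6. Flag concentration-dependent cell loss or caspase activation in galactose. A weaker glucose response suggests direct or indirect mitochondrial involvement. Examine death with propidium iodide and depolarization with JC-1.

This reasoning is established for mitochondrial toxicants but little tested for gapmers, so calibrate with oligos whose animal outcomes you know. Immune-mediated injury and mouse-specific off-targets can still escape detection.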